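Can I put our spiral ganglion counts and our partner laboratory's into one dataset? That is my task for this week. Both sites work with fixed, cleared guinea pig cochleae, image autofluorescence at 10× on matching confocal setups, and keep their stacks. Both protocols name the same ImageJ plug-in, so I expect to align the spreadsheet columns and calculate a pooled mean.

A matching name doesn't tell me we count alike. ITCN comes in two versions, and for these cochleae the one with nowhere to enter a threshold exceeds a person's count by roughly 60 percent on average. UC Santa Barbara's, set to 0.1, lands near the human figure overall. Pooling them would pass off a software difference as variation among animals. I'll ask each site for its download source and threshold, have any stacks from the overcounting version rerun with Santa Barbara's at 0.1, and then merge the sheets.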